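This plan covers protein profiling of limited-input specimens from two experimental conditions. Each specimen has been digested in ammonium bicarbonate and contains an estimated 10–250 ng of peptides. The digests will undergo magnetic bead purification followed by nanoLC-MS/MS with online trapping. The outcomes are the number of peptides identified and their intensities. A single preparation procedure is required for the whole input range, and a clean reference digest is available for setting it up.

Every digest will receive mixed-length polyethylene glycol (PEG), at 0.01–0.1%, before it meets the beads. For 0.1%, we will combine 14.25 µL of sample with 0.75 µL of 2% aqueous stock comprising equal parts PEG 200, 400, 600, 3000, 4000 and 8000. A tenfold dilution of the stock provides 0.01%. Carboxylate bead binding at 95% acetonitrile, two acetonitrile washes and two elutions in 2% acetonitrile will follow.

Purification without a carrier sacrifices peptides at these inputs, most likely through adsorption, and the gain from PEG can exceed that loss. SDS is unsuitable as a common additive because a concentration acceptable for the largest specimens could ruin the smallest. Although 5% can be cleared at 250 ng, 1% at 10 ng leaves only about a quarter of the identifications.

Because validation of this approach is limited, reference digest will first be processed at both input extremes with 0, 0.01 and 0.1% PEG, in triplicate, and compared with unprocessed aliquots. The lowest concentration achieving the full improvement will be fixed for all specimens.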